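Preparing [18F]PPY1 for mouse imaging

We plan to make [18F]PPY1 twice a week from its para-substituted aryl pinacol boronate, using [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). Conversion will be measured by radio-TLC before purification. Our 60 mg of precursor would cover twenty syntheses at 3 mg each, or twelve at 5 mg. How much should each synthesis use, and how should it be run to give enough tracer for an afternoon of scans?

Use 3 mg, and stir the copper complex with the fluoride for 5 minutes before the boronate enters the vial. This roughly doubles conversion at that loading. Simply going up to 5 mg achieves less and would cost us eight syntheses.

1. Dissolve 3 mg of boronate (about 7 µmol) in 300 µL of DMA. A larger charge is unnecessary, because 7 and 12 µmol perform almost equally well after the pre-stir.
2. In another vial, dissolve 4.9 mg of Cu(OTf)2(py)4, an equimolar amount, in 100 µL of DMA. Separate solutions let the copper reach the fluoride first.
3. Dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate to give [18F]TBAF, the fluoride source for which this gain is established.
4. Dissolve the residue in 200 µL of n-butanol. This sets the final n-butanol:DMA ratio at 1:2 by volume. Expect to lose about a third of the conversion at 1:9, and about three quarters in DMA alone.
5. **Add only the copper solution and stir for 5 minutes at room temperature.** This is the step that saves precursor, so keep it even when the scanner is waiting. It may let a copper–fluoride complex form, although that explanation is unproven.
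6. Add the boronate solution and stir at 110 °C for 10 minutes. Extending this to 15 minutes adds little conversion while the activity continues to decay.
7. Cool the vial, quench with 1 mL of water and take the radio-TLC sample. Sampling here separates labeling performance from later purification losses.

Expect conversion of about 80% and a decay-corrected isolated yield of about 50%. Calculate the starting activity from the isolated yield, allow for decay up to the last injection, and sign out 3 mg of precursor for each synthesis.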